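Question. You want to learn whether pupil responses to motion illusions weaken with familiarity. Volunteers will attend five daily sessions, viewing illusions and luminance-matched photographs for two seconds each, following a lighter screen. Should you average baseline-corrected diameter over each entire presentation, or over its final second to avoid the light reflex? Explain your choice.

Model answer. The second option judges a triggered response by its later portion alone. Whatever recovers before then is undercounted. Similarly, blood markers of heart injury in dosed mice can be normal again by the time illness appears, probably because leakage has subsided and the markers have cleared.

Pupils can distinguish image categories by 350–500 ms, constricting to illusions and starting to recover near one second. The final second would mostly capture recovery, so a constriction that weakened across sessions could go unnoticed.

I would therefore average from onset to offset in every condition, and compare each volunteer's slopes over roughly 400–650 ms across days. A negative slope identifies constriction. Before attributing any change to perception, I would check it against patterns of similar luminance, colour and shape that do not appear to move.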